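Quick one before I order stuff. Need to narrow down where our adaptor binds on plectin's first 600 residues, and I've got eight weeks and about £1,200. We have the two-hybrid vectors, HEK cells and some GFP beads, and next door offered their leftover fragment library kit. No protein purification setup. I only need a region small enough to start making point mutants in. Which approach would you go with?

I'd use GFP pull-downs from HEK cells with a few designed fragments. You have most of the materials, and the same assay will test your mutants. Skip the library, as building and sorting it could eat your eight weeks.

Start with five GFP fusions: the whole region, the isoform-specific N-terminus, the actin-binding domain, the plakin portion, and the actin-binding domain plus plakin portion. Set boundaries from AlphaFold for your isoform, extending past 600 if that avoids cutting a repeat. Clone by PCR and budget about £500 for cloning and sequencing, leaving the rest for antibodies and transfection.

Co-transfect each with tagged adaptor in a 6 cm dish, including GFP alone as a control. After 24 to 48 hours, lyse in 150 mM NaCl with 0.5% NP-40, bind to 10 to 20 µl of beads for an hour at 4 °C, and wash three times. Blot the inputs and pellets too, since actin-binding fragments can be lost with the cytoskeleton.

Allow four weeks for that and three for a second round, such as separating the two CH domains. One domain is small enough: choose conserved surface residues, helped by an AlphaFold model of the complex.

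If even the whole region fails to pull down by week four, move the same fragments into your two-hybrid vectors, which can catch interactions that don't survive washing. At that stage, add a pair running from CH2 through the first plakin repeat, with and without CH2's first helix. That helix can mask binding in β-spectrins, though plectin may differ. Include an unrelated bait, as cut domains can be sticky.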